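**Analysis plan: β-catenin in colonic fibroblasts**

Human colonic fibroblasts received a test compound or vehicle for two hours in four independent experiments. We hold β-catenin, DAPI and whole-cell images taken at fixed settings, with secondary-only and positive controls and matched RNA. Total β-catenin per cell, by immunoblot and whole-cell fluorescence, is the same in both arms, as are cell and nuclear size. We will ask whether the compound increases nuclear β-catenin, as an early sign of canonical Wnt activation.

The primary outcome will be mean nuclear β-catenin intensity. This measure misleads when a treatment raises the protein throughout the cell, as TGFβ can in fibroblasts without activating Wnt transcription. In that case each nucleus must be divided by its own cytoplasm. Here, total β-catenin and cell dimensions are unchanged, so a brighter nucleus would reflect redistribution, and the ordinary measurement answers the question.

We will segment nuclei on DAPI and calculate, for each one, its mean β-catenin intensity minus the nuclear background of secondary-only cells. Values will be averaged for each arm within each experiment. We will then compare compound with vehicle across the four pairs, reporting the mean difference and its confidence interval. The positive control must show an increase for the assay to be accepted.

A rise will be reported as nuclear accumulation consistent with activation. Because staining has not tracked transcription consistently across laboratories, we will check AXIN2 in the matched RNA. A null result will not exclude a weak response or one at another time.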